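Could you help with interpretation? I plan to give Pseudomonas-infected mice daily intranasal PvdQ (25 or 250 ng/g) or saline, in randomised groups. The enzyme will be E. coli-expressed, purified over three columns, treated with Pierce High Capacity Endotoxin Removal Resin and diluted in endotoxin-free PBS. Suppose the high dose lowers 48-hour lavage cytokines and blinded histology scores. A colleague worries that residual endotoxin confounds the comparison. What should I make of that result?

Your colleague's concern has a real basis, since E. coli preparations carry endotoxin, the lung responds strongly to it, and saline doesn't control for it. What matters is how much could remain and which way it would push the result.

A 20 g mouse receives about 5 µg of protein at the high dose. After three columns and removal resin, a rough expectation is 1 to 10 endotoxin units per milligram or less. At about 0.1 ng per unit, that is 0.5 to 5 pg per dose. Even a preparation a hundred times dirtier would deliver no more than about half a nanogram, whereas substantial lung inflammation is usually induced with hundreds of nanograms to micrograms. These lungs also already contain Pseudomonas shedding its own lipopolysaccharide.

Extra endotoxin would also tend to raise cytokines and recruit neutrophils, making the enzyme look less effective. To produce a false benefit, it would have to induce tolerance or prime faster bacterial clearance. Both can happen, but they generally need much larger exposures, usually given before the challenge. Picogram doses during an infection are very unlikely to do either. An LAL assay on the final preparation, with spike recovery, would cheaply document the actual dose.

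I would take the result as good evidence that high-dose PvdQ reduces lung inflammation and injury at 48 hours in this model. Residual endotoxin is not a credible explanation, and an intermediate response at 25 ng/g would add support, although its absence wouldn't undo the finding. Lung bacterial counts would help show whether the benefit accompanies better clearance, and you would need catalytically inactive PvdQ only if you want to attribute it specifically to the enzyme's acylase activity.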